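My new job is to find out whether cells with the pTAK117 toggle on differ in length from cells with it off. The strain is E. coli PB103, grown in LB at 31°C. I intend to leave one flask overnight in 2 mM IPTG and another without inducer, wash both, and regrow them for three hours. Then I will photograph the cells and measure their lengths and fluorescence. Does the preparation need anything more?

Would the dose limit me? It would if I were asking how brief an exposure these cells can remember, because 2 mM misses short pulses that 10 mM can record, and I would then need to vary dose and time together. But my flask gets all night, and induction merely supplies cells in the on state. The minimum pulse has no bearing on my length comparison. I will keep the overnight 2 mM treatment, identify on cells using a threshold from the untreated flask, and get on with measuring.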